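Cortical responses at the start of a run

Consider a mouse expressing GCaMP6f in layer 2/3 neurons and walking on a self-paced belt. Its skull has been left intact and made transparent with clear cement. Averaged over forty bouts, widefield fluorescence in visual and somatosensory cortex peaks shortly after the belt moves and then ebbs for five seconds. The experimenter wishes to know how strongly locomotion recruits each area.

A rapid rise does not establish neural origin. Blood absorbs excitation and emitted light, and in this preparation running can brighten and then dim even calcium-insensitive GFP. A 405 nm reference cannot be assumed to correct this.

Record GFP-only mice with matching expression, surgery, optics, and speeds, and analyze them identically. Attribute to calcium only the response that clearly exceeds theirs. Replacing skull with glass largely removes the fast artifact but leaves the slow decline. Published evidence is limited, so judge any correction by whether it flattens your own GFP traces.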